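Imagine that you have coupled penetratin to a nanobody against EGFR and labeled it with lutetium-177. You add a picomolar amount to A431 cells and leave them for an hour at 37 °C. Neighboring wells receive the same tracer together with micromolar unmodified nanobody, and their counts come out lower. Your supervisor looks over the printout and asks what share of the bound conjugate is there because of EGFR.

A competitor can displace binding that has nothing to do with the receptor. With penetratin conjugates, even peptide-free nanobody may lower the signal on nominally receptor-negative cells. So you cannot offer your supervisor the simple difference, even as a minimum.

What you need is a second pair of wells: EGFR-knockout cells, with and without competitor, under identical conditions. Take the fall on those cells away from the fall on A431.

Let us use invented numbers, in percent of added activity. A fall from 30 to 12 is eighteen points. If the knockout falls from 18 to 12, discount six. Twelve remain, so the specific share is 40%, where you would have claimed 60%. All four readings contribute error.

Notice that our blocked values agree, which is reassuring. Were A431 higher, you would titrate competitor on both lines and call the answer approximate.

This reasoning comes from sparse evidence, in which trace receptor could have played a part, and it awaits validation. A verified knockout lets you test the effect yourselves.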